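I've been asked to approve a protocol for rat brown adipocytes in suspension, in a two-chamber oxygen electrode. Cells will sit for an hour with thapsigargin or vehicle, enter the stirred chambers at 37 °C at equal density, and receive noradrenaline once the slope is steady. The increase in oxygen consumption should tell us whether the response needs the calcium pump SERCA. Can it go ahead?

The steady slope is what we'll subtract, and it belongs to cells that have already been treated. When the variable under test also changes the benchmark, the result mixes two effects. I know this from pull-downs, where a binding partner can keep more bait protein on the beads, so dividing by recovered bait flatters a mutant that binds poorly.

My counterpart to the bait is resting respiration. Thapsigargin can elevate it in cultured UCP1-knockout mouse brown adipocytes while the stimulated maximum stays the same. If rat cells do likewise, we'd get a smaller increase and wrongly attribute the missing part to SERCA. I don't know that they do, and this protocol never watches the drug take effect.

So it needs changing. I'll measure each suspension untreated, again after its hour with drug or vehicle, and then through the noradrenaline peak, reoxygenating as needed. The first two rates will reveal any shift. I won't subtract a thapsigargin-only chamber, since that assumes the two effects add. We'll claim dependence only if the drug reduces the rise from the untreated rate to the peak, with viability preserved.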